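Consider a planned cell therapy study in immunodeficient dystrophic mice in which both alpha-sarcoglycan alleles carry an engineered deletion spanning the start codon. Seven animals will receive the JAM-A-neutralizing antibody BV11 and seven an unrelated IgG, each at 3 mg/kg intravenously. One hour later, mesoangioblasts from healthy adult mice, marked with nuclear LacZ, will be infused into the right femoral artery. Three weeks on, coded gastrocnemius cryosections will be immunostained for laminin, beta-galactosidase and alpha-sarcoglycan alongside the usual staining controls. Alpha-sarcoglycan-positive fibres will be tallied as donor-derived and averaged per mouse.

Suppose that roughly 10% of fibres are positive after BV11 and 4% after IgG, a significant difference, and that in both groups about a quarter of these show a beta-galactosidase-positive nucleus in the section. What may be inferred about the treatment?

The obvious reading is that neutralizing JAM-A improves mesoangioblast engraftment, giving about 2.5 times the proportion of fibres expressing donor alpha-sarcoglycan.

That would be undermined if host fibres could make the protein themselves, especially as three quarters of the positive fibres show no labelled nucleus. Revertant fibres do occur in mdx mice, where exon skipping bypasses a point mutation in dystrophin. Here, however, both alleles have lost the start of the coding sequence, which neither back-mutation nor altered splicing can restore. Any rare background would also be shared by both groups and could not explain a gap of six percentage points. The missing nuclei are expected, because a thin section samples very little of a long, multinucleated fibre, and the protein extends beyond the donor nucleus that encodes it. The similar labelled fraction in both groups fits this explanation.

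The straightforward reading holds. The positive fibres can be counted as donor-derived, and BV11 pretreatment increases the donor cells' contribution to the gastrocnemius at three weeks.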